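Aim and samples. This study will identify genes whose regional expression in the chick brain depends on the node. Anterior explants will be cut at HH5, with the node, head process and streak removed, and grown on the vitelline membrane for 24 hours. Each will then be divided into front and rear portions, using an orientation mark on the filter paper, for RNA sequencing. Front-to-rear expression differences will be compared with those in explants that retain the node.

Before incubation, we will push the cut edges together and burn a close barrier of spots into the membrane around each entire explant, using a soldering iron at about 250°C. Otherwise, the separated neural halves can collide and protrude backwards into the slot, carrying OTX2 tissue behind KROX20 tissue. Rear samples would then contain forebrain, and displacement would masquerade as node-dependent expression. Only explants with healed midlines will enter the comparison. Because only example movies and stains support this precaution, we will first verify orientation by filming and staining pilot explants.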